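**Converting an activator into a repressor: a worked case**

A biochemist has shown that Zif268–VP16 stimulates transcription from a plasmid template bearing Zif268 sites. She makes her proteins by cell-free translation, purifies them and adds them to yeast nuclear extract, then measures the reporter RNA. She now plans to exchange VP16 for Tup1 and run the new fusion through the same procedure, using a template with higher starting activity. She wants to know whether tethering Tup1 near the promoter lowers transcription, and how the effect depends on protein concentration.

The planned exchange is appropriate, and Zif268 can stay.

Direct fusions of Zif268 to a corepressor cause trouble when they are expressed in living yeast. The genome contains dozens of chance matches to a nine-base site, and repression at some of them probably shuts down essential genes. Colonies may then fail to reach a usable size, even though an activator with the same binding domain is well tolerated. For work in cells, TetR, with its 19-base operator, is the better default.

In this case the protein is made in a cell-free reaction and tested in an extract. No yeast cell ever has to grow while carrying it, so there are no essential genes whose silencing could halt the experiment. Changing to TetR would mean rebuilding the templates and giving up a binding domain already known to work in the assay. She should proceed in the ordinary way.

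1. Replace the VP16 coding region with that of Tup1, retain the linker, and verify the construct by sequencing.
2. Translate and purify the fusion. Prepare Zif268 alone in the same manner, since a bound protein can obstruct transcription without any help from a corepressor.
3. Confirm by gel shift that both proteins bind the sites, so that an absence of repression cannot be blamed on an absence of binding.
4. Take the site-bearing template with buffer alone as the baseline. Inserting binding sites can itself change promoter activity.
5. Add a range of concentrations of each protein, holding template, extract and buffer constant. Repeat the series with a template that lacks the sites to detect general inhibition.
6. Quantify the RNA in replicate reactions, and divide the baseline yield by the yield at each concentration to obtain fold repression.

A decrease that requires both the sites and the Tup1 portion supports repression by tethering. A negative result applies only to these reaction conditions, because an extract may lack chromatin features that Tup1 uses in cells.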